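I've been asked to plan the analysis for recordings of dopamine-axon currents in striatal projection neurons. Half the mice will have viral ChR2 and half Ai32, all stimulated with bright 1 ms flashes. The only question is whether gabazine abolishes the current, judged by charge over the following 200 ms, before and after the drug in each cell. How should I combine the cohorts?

Two ways of triggering a response are going into one dataset. If one adds a steady lag, it shifts the mean onset while leaving the spread unchanged. Ai32 can do just that relative to a virus, probably through lower expression, so pooled latencies could mislead even with matching jitter.

For that to matter, though, my answer would have to depend on when the current begins. It depends on whether the current is there. A slightly later onset still falls well inside 200 ms, and each cell is its own control.

The Ai32 currents may well be later and just as consistent, and I can pool as usual. I'll integrate the current, express charge in gabazine as a percentage of that cell's baseline, and summarise both cohorts together.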